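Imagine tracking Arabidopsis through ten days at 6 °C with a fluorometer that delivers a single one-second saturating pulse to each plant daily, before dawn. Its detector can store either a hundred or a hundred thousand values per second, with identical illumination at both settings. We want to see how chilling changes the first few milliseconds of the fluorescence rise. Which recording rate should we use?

Start from how a data point is made. The lamp excites chlorophyll, the leaf emits fluorescence, and the electronics sample the detector's output. Only the illumination acts on the plant.

Where each new point requires another saturating pulse, faster sampling means more treatment. That is the setting of the preliminary report that measuring more often than hourly substantially inhibits chilled Arabidopsis. Whether the pulses or accompanying dark periods are responsible is unknown.

Here, pulse exposure equals one pulse per day multiplied by one second, and the darkness is the ordinary night. The recording rate enters neither quantity. Under either explanation, storing more values cannot add stress.

The rate therefore follows from the kinetics. At a rate r, a feature lasting t contains about n = r × t points. For the first two milliseconds, a hundred values per second gives n = 0.2, which misses the feature. A hundred thousand gives n = 200, which resolves it. Use the faster setting and keep the daily pulse as planned.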